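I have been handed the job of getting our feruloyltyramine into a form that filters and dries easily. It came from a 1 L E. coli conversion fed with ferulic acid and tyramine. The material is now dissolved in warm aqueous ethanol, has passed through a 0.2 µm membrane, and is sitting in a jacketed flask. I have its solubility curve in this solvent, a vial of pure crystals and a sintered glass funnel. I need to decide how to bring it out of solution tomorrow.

I will seed the solution once it has cooled to just below its saturation temperature, which I can read from the curve. About 1% of the expected yield, added as a slurry, is a reasonable starting dose. I will check that the seeds persist, hold for an hour with gentle stirring, and then cool slowly so that they grow without a burst of fine particles.

I did stop to ask whether seeding could hurt. It can when this compound precipitates in a live culture and has to be caught on a coarse filter that passes the cells. On limited evidence, seeds added at feed start make such a broth clog the filter without improving the titer, so there I would let it nucleate unaided and filter it fresh.

My material, however, is fully dissolved and has been through a 0.2 µm membrane. It contains no cells, and I control supersaturation with the jacket. This is ordinary recrystallization, so normal seeding practice applies. Afterwards I will filter, rinse with a little cold solvent and dry to constant mass.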